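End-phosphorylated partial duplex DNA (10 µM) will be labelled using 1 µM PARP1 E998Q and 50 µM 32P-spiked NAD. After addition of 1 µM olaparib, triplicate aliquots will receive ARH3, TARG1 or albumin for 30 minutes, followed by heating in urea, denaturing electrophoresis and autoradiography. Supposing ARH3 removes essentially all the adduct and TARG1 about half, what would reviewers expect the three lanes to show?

PARP1 E998Q mainly transfers single ADP-ribose units, so labelling should give a discrete radioactive band just above the position of the unmodified strand. The label is in the adduct, and a hydrolase that removes it leaves the DNA invisible on the autoradiograph. Band intensity therefore measures how much adduct remains.

Olaparib could only lower that signal directly by breaking the linkage or interfering with detection. It is a noncovalent inhibitor that occupies the enzyme's nicotinamide pocket, has no chemistry for cleaving the adduct, and cannot affect 32P decay. It is also present equally in all three treatments, so it would not create differences between them.

Reviewers would expect a strong band with albumin, little or no band with ARH3, and a band at the same position with about half the control intensity with TARG1. Released ADP-ribose will run well ahead of the DNA and may leave the gel. Normalised to albumin, the triplicates should give roughly 100%, near 0% and 50%, respectively.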